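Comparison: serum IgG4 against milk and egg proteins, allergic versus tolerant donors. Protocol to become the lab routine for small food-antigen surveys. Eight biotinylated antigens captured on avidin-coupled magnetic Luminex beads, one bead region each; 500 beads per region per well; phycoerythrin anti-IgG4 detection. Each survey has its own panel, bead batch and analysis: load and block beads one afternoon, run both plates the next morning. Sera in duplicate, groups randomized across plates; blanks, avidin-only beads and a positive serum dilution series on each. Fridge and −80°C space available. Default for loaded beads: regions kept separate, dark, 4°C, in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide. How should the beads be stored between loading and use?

I only need these beads to last from one afternoon to the next morning, perhaps 16 to 20 hours. Each survey has its own batch and analysis, so stability over months buys me nothing. Freezing at −80°C would add a freeze-thaw cycle, with possible aggregation or antigen damage, for no obvious return.

If the default works, I should see low blanks, a well-behaved positive dilution series and donor signals that reflect the loaded antigens. Could overnight storage give me plausible plates with misleading signals?

Antigen moving between regions could, but avidin-biotin dissociation is very slow at 4°C, and separate tubes rule out exchange during storage. Cold and azide cover microbial growth, while darkness protects the bead dyes. Some antigen might lose a little reactivity, but both plates use the same batch on the same morning, with groups randomized. Storage age therefore cannot line up with allergic status, and the dilution series would show a plate difference.

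The buffer deserves more thought because these are milk and egg antibodies. BSA is also a cow's milk protein, and avidin comes from egg white, so some donors may have IgG4 against the bead coating itself. That could differ between groups, and blanks would miss it. However, the avidin-only beads measure that binding for each serum, provided they have seen the same block and storage buffer. A donor reacting to the coating would light up that region too, so I can distinguish this from an antigen-specific response.

Soluble BSA carried into the well could also absorb antibodies to bovine albumin. That matters only if albumin is among the antigens, but panels will vary in a routine protocol. Drawing off the storage buffer and rinsing on the magnet would remove nearly all of that carryover, so it gives me no reason to reformulate the buffer.

I don't see anything that warrants freezing or a separate stability study. I'll keep the default, storing the regions separately overnight, dark and at 4°C, in PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% azide. I'll block and store the avidin-only beads exactly like the others, and rinse into BSA-free assay buffer before use whenever a panel includes bovine albumin.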